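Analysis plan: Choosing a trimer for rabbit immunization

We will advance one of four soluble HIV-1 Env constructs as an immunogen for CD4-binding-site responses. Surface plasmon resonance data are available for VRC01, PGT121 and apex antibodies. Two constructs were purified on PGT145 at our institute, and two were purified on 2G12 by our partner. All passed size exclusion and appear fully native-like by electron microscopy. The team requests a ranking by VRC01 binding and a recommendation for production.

First, purify one harvest of each construct on both columns, with identical size exclusion. The existing data confound construct with column, because PGT145 can enrich native-looking glycoforms that bind less VRC01, far from the apex. This effect may vary by genotype, so we will measure it for each construct.

At matched capture, without normalizing to another epitope, we will calculate VRC01 stoichiometry as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). We will rank within each column and recommend a construct and column together. Better binding does not guarantee better immunization.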